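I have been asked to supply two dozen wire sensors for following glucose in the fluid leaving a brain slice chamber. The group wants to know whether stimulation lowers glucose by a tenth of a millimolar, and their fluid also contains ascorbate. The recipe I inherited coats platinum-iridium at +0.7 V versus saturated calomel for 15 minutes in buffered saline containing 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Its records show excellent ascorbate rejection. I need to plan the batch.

Seeing such a small dip takes a strong glucose signal, and these records only tell me that the film seals. It does that even with a few millimolar monomer. I am tempted to think that so much enzyme per monomer must load well, but that ratio does not predict active loading. At 10 mM I could have tens of times less sensitivity than at 300 mM, with the same blocking. An ascorbate shift could then pass for a glucose change.

So I will settle the recipe first.

1. I will record each bare wire's response to 1 mM ascorbate.
2. I will make 300 mM monomer my starting point, coating several wires with 5 mg/mL enzyme and several with 1 mg/mL. The smaller amount will probably cost no sensitivity. A few wires will get the inherited recipe.
3. I will also try 300 mM in distilled water, which seals more slowly but may reduce interference.
4. I will calibrate glucose toward saturation and fit J = Jmax/(1 + KM/[glucose]), taking Jmax/KM as the sensitivity. Low Jmax would suggest little active enzyme, and high KM would suggest hindered access.
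5. I will divide each glucose slope by that wire's hydrogen peroxide slope, hoping for about 2%. A much lower ratio with a normal peroxide response points to the enzyme.
6. I will divide coated by bare ascorbate current at 1 mM, expecting 0.1–0.3%, and test lower concentrations because rankings can reverse.
7. I will pick the recipe with the lowest ratio of ascorbate current to glucose current at the chamber's concentrations, then confirm that a 0.1 mM step clears the noise.

The evidence for the monomer effect comes from one laboratory, and results elsewhere are mixed, so I will run this check under the group's own flow conditions. I will also recalibrate after each session, since long-term stability is unknown.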